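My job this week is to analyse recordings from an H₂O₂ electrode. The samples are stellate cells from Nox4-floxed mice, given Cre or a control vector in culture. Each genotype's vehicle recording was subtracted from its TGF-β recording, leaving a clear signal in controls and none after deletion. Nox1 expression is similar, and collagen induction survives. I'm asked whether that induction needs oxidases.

That subtraction removed the number I need. Deleting Nox4 can abolish the induced signal yet leave resting H₂O₂ higher, with NOX1 supplying it at steady expression as their shared partner p22phox increases.

I'll zero on cell-free medium, calibrate, and compare all four groups as H₂O₂ per mg protein per hour. I'll also blot p22phox and NOX1's other partners, then silence Nox1 transiently in the Cre-treated cells. A fall in both output and collagen induction would implicate NOX1. Results elsewhere conflict, so I must check whether these cultures compensate at all.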